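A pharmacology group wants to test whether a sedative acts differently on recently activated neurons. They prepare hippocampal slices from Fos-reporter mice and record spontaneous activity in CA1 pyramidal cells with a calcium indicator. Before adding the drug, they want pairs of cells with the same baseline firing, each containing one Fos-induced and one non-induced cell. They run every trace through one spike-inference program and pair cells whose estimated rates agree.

**Are the pairs really matched?**

They probably are not. In CA1 slices, an action potential gives a smaller calcium transient in induced cells, so common settings probably miss more of their spikes. The induced partner likely fires more, or in another pattern.

**Would similar decay times and membrane properties validate the pairing?**

No, because the signal per spike differs even when those properties agree.

**How should the group pair cells?**

They should image both types while triggering known spike counts, then calculate g, the induced-to-non-induced ratio of integrated ΔF/F per spike. If responses are roughly linear, they can match on integrated ΔF/F per second after dividing the induced cells' values by g.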